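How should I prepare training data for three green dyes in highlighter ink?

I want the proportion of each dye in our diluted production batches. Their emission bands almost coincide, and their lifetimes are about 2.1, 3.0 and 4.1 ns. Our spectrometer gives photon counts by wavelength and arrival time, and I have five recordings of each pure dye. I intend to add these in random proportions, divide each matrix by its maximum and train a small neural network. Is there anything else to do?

Yes. Give every wavelength its own divisor, so that all the decays start at the same height, and throw away the faint wavelengths.

Dividing by a single maximum leaves the small spectral differences between your dyes in place, and a network can learn to depend on them. Real ink will not have exactly the spectrum of your sums. That mismatch gets read as composition, so one dye can be inflated by ten percentage points or more while another nearly disappears, even with excellent synthetic validation.

Record the references in the solvent of the diluted ink, at matched exposure. Subtract background, crop each decay from its peak and divide by concentration. Make your weighted sums now, varying the replicates, because normalizing first would corrupt the labels.

Next, remove wavelengths where fitted lifetimes scatter widely between replicates, since rescaling would magnify their noise. Keep that mask fixed. For each matrix, fit a smooth polynomial through the remaining channel maxima, divide each decay by its fitted height and flatten. Process real batches identically.

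Support for this recipe is limited, so try both scalings on blends you have weighed out yourself.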